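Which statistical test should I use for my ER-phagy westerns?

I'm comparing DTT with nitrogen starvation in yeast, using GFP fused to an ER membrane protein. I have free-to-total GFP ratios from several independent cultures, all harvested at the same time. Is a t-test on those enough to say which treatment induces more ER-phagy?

No test on those ratios can settle it. DTT can slow vacuolar digestion, leaving your fusion uncut after arrival and potentially making the stronger inducer look weaker. Such reversals aren't well documented, so check by microscopy. With pombe, block autophagosome fusion using fsc1Δ, then count autophagosomes holding a membrane ring by EM, averaging over more than 50 cells per treatment. With cerevisiae, DTT-driven uptake skips autophagosomes, so compare the rise in vacuolar over whole-cell fluorescence instead, bearing in mind that pH affects it. Until then, lower DTT cleavage leaves your question open.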